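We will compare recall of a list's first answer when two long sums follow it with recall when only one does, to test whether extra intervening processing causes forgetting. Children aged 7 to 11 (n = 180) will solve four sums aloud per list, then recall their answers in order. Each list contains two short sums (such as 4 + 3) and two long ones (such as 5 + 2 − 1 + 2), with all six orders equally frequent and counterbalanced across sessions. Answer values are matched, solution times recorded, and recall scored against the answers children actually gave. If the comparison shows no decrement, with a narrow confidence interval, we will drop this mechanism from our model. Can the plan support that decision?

The first answer must be produced, stored, held through three more sums and then reported. Arithmetic errors will not be mistaken for forgetting, because recall is scored against what each child said. Matching deals with differences in the memorability of particular numbers, counterbalancing spreads practice and fatigue, and solution times will show whether long sums really take longer.

The next step is to identify which lists enter each condition. Writing S for short and L for long, two long sums follow the first answer in SSLL, SLSL and SLLS. Only one follows it in LLSS, LSLS and LSSL. Because every list contains exactly two of each, the answer facing more processing always comes from a short sum, and the answer facing less always comes from a long one.

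This matters if the two kinds of answer enter memory differently. Solving 4 + 3 yields one result alongside two operands. Solving 5 + 2 − 1 + 2 involves four operands and passes through 7 and 6 before reaching 8. Any of those numbers could be reported in place of the answer, making long-sum answers harder to recall. Alternatively, the extra effort could strengthen memory. Nothing stated establishes the direction or size of the net effect.

Suppose, for illustration, that an extra intervening long sum costs five percentage points of recall, and that coming from a long sum also costs five. Each condition then suffers one penalty, and the observed difference is zero although the mechanism is real. Testing 180 children could put a narrow interval around that zero without separating the two effects. Adjusting for solution time would not separate them either, since time does not capture competition from intermediate results.

Later list positions offer no clean rescue. With the target sum's length held constant, more long sums after it necessarily means fewer before it, which introduces another possible cancellation.

The plan therefore cannot support dropping the mechanism. The lists should be changed so that the first sum, short or long, is followed equally often by one or two long sums, with recall compared between lists that begin with the same type. A precise null in that comparison would be grounds for the decision.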